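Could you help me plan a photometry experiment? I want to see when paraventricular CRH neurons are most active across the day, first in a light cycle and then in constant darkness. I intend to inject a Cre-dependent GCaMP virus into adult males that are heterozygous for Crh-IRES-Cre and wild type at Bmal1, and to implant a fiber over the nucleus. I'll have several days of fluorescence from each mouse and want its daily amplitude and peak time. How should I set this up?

Your heterozygotes are the right animals. Cre copy number becomes a concern when this driver has to delete floxed Bmal1. In those males, one copy can leave BMAL1 in paraventricular CRH neurons where two remove it, although results differ between labs and each colony needs its own staining. Your mice have no floxed gene to delete. Cre only has to switch on a viral reporter, and one copy does that in these neurons.

1. Cross Cre carriers to wild-type mice. Genotype the offspring for both the knock-in and wild-type Crh alleles, and keep the heterozygous males.

2. Inject the virus into the paraventricular nucleus and place the fiber above it, following your approved surgical protocol. Allow your usual interval for recovery and expression.

3. Habituate the mice to their recording cages and tethers in the light cycle. Confirm that each gives a usable signal before starting the long recording.

4. Record in the light cycle and then in constant darkness, keeping the acquisition settings fixed. Collect a calcium-independent reference channel if your rig has one, to help identify movement artifacts and bleaching. Shield the fiber connections so that excitation light doesn't illuminate the cage.

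5. Correct the traces for those artifacts, taking care that any detrending doesn't remove the daily rhythm itself.

6. Calculate daily amplitude and peak time for each mouse before summarizing the group. Averaging the traces first can make strong rhythms with different peak times look flat.

7. Section the brains afterward. Confirm that the reporter is expressed in the paraventricular nucleus and that the fiber sat above it, and exclude misses using criteria set beforehand.

A bright signal wouldn't prove gene deletion in some later knockout project, but you are making no such claim here. You need neither homozygous breeding nor BMAL1 staining, so go ahead with the one-copy males.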